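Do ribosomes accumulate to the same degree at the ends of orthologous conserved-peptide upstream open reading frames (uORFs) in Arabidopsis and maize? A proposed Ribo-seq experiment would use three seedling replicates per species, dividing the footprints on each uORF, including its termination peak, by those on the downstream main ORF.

Conventionally, one keeps 27–36 nt fragments, which misses both plants' short footprints. Let U and M be complete uORF and main-ORF counts, and u and m the fractions retained. Then:

Narrow ratio = (U/M) × (u/m).

The loss cancels only when u equals m. Short footprints can concentrate near starts and, in some libraries, dominate stops, so u is probably smaller, perhaps marginally. Their usually minor share varies by lab, so u/m needs measuring.

Collect about 20–38 nt and divide each raw 27–36 nt ratio by its all-size counterpart. If the quotients consistently depart from one enough to change the species comparison, keep the wide cut.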